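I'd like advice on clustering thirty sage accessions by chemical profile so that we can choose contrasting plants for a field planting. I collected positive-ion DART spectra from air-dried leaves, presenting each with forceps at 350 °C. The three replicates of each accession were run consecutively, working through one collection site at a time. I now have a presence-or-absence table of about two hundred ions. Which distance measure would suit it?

Jaccard distance suits such a table, provided each ion belongs to the leaf it is listed under. Yours may not. Exposed dry sage can lose hairs and crumbs into the inlet, and scorching can alter its profile. Neighbouring runs could then share ions, which your run order would disguise as site differences.

Clean the interface and reacquire in random order with the solids confined. For each replicate, wear gloves to fold a 7 cm filter-paper circle twice, seat 10 mg in the cone's tip and clamp the opening. Desorbed compounds will still cross the paper. Use a height stop to put every tip on the gas axis, with the mount outside the stream and 3 cm separating source and inlet.

Try 30 seconds at 350 °C, with 3 L/min helium and a 50 V grid. Adjust height and heat until your weakest ion of interest clears a signal-to-noise ratio of 3 in triplicate. Include empty cones throughout.

Remove background ions and those that vary between replicates, since paper can suppress faint peaks. Then cluster, and check that the groups do not track run order.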